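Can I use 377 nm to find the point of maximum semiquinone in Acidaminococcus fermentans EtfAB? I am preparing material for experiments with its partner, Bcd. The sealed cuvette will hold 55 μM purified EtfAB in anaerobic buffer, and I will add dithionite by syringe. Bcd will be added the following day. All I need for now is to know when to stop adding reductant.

Add dithionite in small portions, let each reading settle, and stop when the dilution-corrected 377 nm peak reaches its maximum. That wavelength can mislead when EtfAB is reduced by NADH with Bcd present, because the trace then stays nearly flat while substantial radical forms. Your cuvette contains no Bcd during the titration, so neither binding to it nor absorbance from its flavins can affect the reading. Make the additions smaller as the rise slows, to avoid overshooting into hydroquinone, and take the absorbance maximum as your endpoint.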